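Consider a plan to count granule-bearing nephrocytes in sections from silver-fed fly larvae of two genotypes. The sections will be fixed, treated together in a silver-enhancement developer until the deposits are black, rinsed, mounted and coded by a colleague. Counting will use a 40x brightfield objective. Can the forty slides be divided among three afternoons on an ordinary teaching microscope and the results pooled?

Observer bias is the familiar objection, and coding the slides answers it.

The count also depends on seeing a deposit whose colour might vary with previous illumination. That causes missed cells when the deposit starts out faint. In nephrocytes that have simply been fixed, silver inclusions can be yellowish, and every sample needs about 10 seconds of mercury-lamp light through a DAPI filter to brown them. These sections, however, will reach the microscope with their deposits already developed to black metal. They have the contrast that the exposure would be meant to provide.

The schedule can go ahead as written, with no UV step. Have the colleague allocate both genotypes to each afternoon, keep the illumination and scoring rule constant, and pool the sessions with each larva as one replicate.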